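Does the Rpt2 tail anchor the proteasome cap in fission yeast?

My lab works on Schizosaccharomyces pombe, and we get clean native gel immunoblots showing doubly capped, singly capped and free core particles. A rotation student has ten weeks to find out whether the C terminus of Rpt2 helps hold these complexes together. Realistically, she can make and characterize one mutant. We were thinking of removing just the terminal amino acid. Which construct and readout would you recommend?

Confirm that your Rpt2 ends in an HbYX motif, then have her delete all three residues. In budding yeast, removing only the terminal one sensitizes Rpt3 and Rpt5 mutants to Nas6, a chaperone that dissociates loosely attached caps. Rpt2 becomes sensitive only with the motif gone, and less strongly. A blank result from your proposed construct would therefore settle nothing.

The full deletions are viable in budding yeast and leave workable amounts of 26S. However, the rule is not established in other species, and even the original Rpt2 comparison is qualitative. Check viability and 26S levels first.

For the readout, supplement extracts with 1 mM ATP and 5 mM magnesium chloride, and titrate Nas6 at 0, 0.1 and 1 µM. Establish that your wild type withstands those doses of whichever Nas6 ortholog you use. Probe native blots for cap and core, comparing each strain with its own untreated sample. Mutant-specific loss of doubly capped particles, accompanied by more free cap, indicates a weakened interface. No change leaves the question open, particularly without a positive control in your species.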